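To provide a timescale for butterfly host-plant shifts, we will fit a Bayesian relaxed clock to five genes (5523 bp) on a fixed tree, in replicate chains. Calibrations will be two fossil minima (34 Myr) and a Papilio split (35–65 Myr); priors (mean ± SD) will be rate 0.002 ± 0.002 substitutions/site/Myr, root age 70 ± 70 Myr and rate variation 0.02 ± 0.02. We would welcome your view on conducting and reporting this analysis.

Because the age of butterflies is disputed, I would first ask whether the 70 Myr root prior could dictate your dates. Assuming a gamma distribution, equal mean and SD make it exponential, with a central 95% range of roughly 2–260 Myr before calibration. It favours 100 over 150 Myr by only about twofold. If the remaining information fixes the root to an SD of 15–25 Myr, that slope shifts it roughly 3–9 Myr younger, and shallower nodes less. Compare this with the Papilio calibration, which spans nearly a factor of two. The root prior should be the smaller influence, although the fossil minima provide no ceiling and that one 65 Myr maximum does much of the work.

Saturation is the other thing to size up. Your rate and root age imply about 0.14 substitutions per site from root to tip, which is manageable. Mitochondrial third positions, if included, could run roughly ten times faster and compress deep branches, but partitioning with gamma rate heterogeneity and a run without them should address that. If 0.02 is the autocorrelated variance in log rate per Myr, it accumulates to 1.4 over 70 Myr, allowing about threefold rate changes, so the clock is amply relaxed.

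I would go ahead as designed. Run once without sequence data to show the effective priors on node ages, then repeat with the root mean halved and doubled, adjusting the rate priors accordingly, and with the Papilio maximum relaxed. I expect modest movement from the root prior and more from that maximum. Report the distributions and units, each calibration's justification and crown or stem placement, and 95% credible intervals conditional on the fixed tree. Give each host shift as an interval along its branch, since these dates should separate events tens of millions of years apart but rarely those a few million apart.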